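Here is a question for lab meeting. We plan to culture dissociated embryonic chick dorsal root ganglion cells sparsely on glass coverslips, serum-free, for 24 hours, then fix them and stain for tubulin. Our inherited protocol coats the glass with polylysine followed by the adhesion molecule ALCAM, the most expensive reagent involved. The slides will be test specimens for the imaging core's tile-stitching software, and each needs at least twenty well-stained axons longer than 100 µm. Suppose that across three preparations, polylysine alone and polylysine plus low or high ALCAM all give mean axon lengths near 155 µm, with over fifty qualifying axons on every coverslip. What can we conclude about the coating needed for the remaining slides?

Each slide needs twenty well-stained axons longer than 100 µm, and every coverslip gave more than fifty, including those without ALCAM. The poorest slide therefore had at least two and a half times what the imaging core requires, and this held across three preparations.

The lengths make sense. Reaching 155 µm in a day takes about eight micrometres an hour after allowing a few hours for attachment, a modest pace for embryonic sensory neurons. If growth slowed by a fifth, the mean would still be near 125 µm. You would lose some qualifying axons, but would need to lose over sixty percent before a slide failed. Random counting variation around fifty is only about seven, so chance alone is very unlikely to close that gap.

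The identical means do leave the biology open. The ALCAM might be inactive or poorly adsorbed, or polylysine might already support all the growth this medium allows. The cells could also be depositing their own matrix. Those possibilities would matter if you were claiming that ALCAM has no effect on axons, but under each of them the cheaper slides still work, so resolving them would not change your choice.

A mean can hide a shortage of long axons, but you counted those directly. Axons might also wash off during staining, yet your qualifying counts already reflect whatever was lost. ALCAM could alter bundling or branching, but neither is part of the specification, and the stitching software just needs clear features crossing tile boundaries. A bad dissection remains possible, although an expensive coating would hardly rescue it.

I would coat the remaining slides with polylysine alone and keep the rest of the protocol unchanged. As each new batch is stained, count one coverslip to confirm that it clears twenty before handing the slides over. I am very confident that ALCAM is unnecessary for these specimens, and that is the conclusion to bring to lab meeting.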